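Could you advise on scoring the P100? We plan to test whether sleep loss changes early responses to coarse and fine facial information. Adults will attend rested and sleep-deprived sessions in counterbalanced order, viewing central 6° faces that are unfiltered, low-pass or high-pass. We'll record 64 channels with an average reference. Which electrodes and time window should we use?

Practice effects are the obvious concern, but your counterbalancing covers those. I'd think harder about letting one number represent several electrodes. When the ingredients of a score behave differently, a strong response in one gets watered down or cancelled. In a rubber hand illusion with the real hand visible, a wrong-sided fake can weaken ownership while touch is still felt on both, so averaging the two ratings obscures the change.

Your ingredients could even have opposite signs. Small, central high-pass faces can turn O1, Oz and O2 negative during the P100, probably because fine detail evokes an overlapping negativity. Mix those sites with lateral ones and the high-pass P100 should shrink, and any effect of sleep on that negativity could pass for a P100 effect.

Measure every condition at PO7 and PO8. Findings vary between labs, so first plot all five sites for each face type and session, keeping only sites that peak positively throughout. A collapsed average can conceal a reversal. Don't assume that the high-pass peak will be earlier, later, smaller or larger. Start with 60 to 140 ms, and extend that window for all conditions if any peak approaches its end.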